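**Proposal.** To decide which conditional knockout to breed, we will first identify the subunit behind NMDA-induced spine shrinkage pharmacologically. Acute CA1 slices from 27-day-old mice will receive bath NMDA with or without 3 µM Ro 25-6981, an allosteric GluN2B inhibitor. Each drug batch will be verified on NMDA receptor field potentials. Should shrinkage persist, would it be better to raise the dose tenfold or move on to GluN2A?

**Review.** A dead drug stock would be the usual suspect, but your field recordings will exclude that.

My concern is the use of inhibition to forecast deletion. A protein that has been interfered with still has binding surfaces, so the two can disagree. Fly researchers see this when they drag a scaffold off cell junctions and dislodge a partner that genetic loss largely leaves alone, possibly because the scaffold disrupts complexes as it goes.

Your discrepancy will run the other way, with the acute treatment doing less than the knockout. The inhibited receptor still accepts agonist, and in this preparation that suffices for GluN2B's tail to signal shrinkage, with no need for ion flow. You would dismiss the right subunit and spend months breeding GluN2A knockouts, whose spines still shrink.

Raising the dose won't help, because even 30 µM Ro 25-6981, enough to halve the synaptic response, spares shrinkage. Please test the dependence by competing for GluN2B's glutamate site, using 2 µM conantokin-G for 40 minutes before imaging and throughout. Compare with vehicle 50–60 minutes after NMDA. The peptide also inhibits receptors containing both subunits, so if it suppresses shrinkage, breed the GluN2B knockout as confirmation.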